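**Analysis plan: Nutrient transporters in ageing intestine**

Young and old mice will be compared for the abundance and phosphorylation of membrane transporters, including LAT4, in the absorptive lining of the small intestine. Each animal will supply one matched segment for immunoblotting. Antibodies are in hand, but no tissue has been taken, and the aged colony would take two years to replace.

**Rationale.** Lysis will begin only after the intestine has been thoroughly washed and its villi detached intact. Freezing scraped mucosa would save time but risks losing the cohort to proteolysis, probably by exposing ruptured cells to digestive enzymes.

**Conditions.** Work will proceed at 0–4°C with PBS lacking calcium and magnesium. Collection, EDTA and lysis solutions will contain protease and phosphatase inhibitors.

**Isolation.** Segments will be opened longitudinally and cleared of mucus with a coverslip angled at 45°, sparing the mucosa. Pieces of 1–2 cm will be collected in 20 mL PBS and given three vigorous 10-second washes of 20 mL each. After 30 minutes of slow rotation in PBS with 2 mM EDTA, the liquid will be discarded. Five gentle inversions in 20 mL PBS will provide one fraction, and 15 vigorous inversions in fresh PBS another. Both will be inspected for villi, with agitation adjusted as needed.

**Membranes.** Villi will be sedimented for five minutes at roughly 400 × g, resuspended in PBS, and respun for three minutes at 1,000 rpm. The pellet will receive two five-second sonication pulses in 200 µL buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5). Following 15 minutes at 2,000 × g, the supernatant will undergo one hour at roughly 100,000 × g. Membranes will be resuspended in 30 µL buffer and snap-frozen for storage at −80°C.

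**Measurement.** Each lane will receive 15 µg protein, held beforehand in reducing Laemmli buffer for 20 minutes at room temperature. Ages will be compared on total/actin and (phospho/actin)/(total/actin).

**Limits.** Neither scraping losses nor phosphorylation drift during isolation are well quantified, so handling times will be matched. A pilot, ideally including knockout tissue, must show full-length protein without substantial fragments before aged mice are used. Conclusions will exclude crypts.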